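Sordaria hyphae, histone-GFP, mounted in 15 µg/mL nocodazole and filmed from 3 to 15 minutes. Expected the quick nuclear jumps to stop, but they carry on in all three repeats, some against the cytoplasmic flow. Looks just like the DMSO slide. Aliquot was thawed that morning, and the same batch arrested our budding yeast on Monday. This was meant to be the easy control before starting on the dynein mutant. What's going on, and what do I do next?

My best bet is that the dose is too low and the microtubules are still there. 15 µg/mL is about 50 µM, a yeast dose, and rapid clearance in the related Podospora can take about 350 µM. That varies between labs and may not hold for Sordaria, so I'll titrate. The yeast arrest only shows that the batch is active. Jumps against the flow suggest motors are still running, but I can't conclude anything about dynein yet.

Next I'll try 50, 100, 200 and 350 µM, freshly diluted from 10 mg/mL in DMSO and checked for crystals, with 1.1% DMSO throughout, including controls. Alongside, I'll try carbendazim or benomyl at 10 µg/mL, from a 10 mg/mL DMSO stock. I'll film at 5, 15 and 30 minutes and score tip growth too. Slow, wandering tips suggest the drug is acting, while fast, straight growth suggests it isn't. The direct check is tubulin immunostaining, or GFP-tubulin if I can borrow a strain. I'll take the lowest dose that clears microtubules and check recovery after washout.

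Delivery is the second suspect, since an agar block dilutes a small drop. I'll soak a thin block in 1 mL of drug medium for 20 minutes before mounting. If that rescues 50 µM, exposure was the problem. If neither drug works, I'll chill on ice for 30 minutes in drug and rewarm in drug to block regrowth.

Only if the jumps survive confirmed microtubule loss will I test actin, with about 20 µM latrunculin A. Nuclei should still drift with bulk flow even when the treatment works, so I'll count jumps against the flow per nucleus per minute and use the same measure for the dynein mutant.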